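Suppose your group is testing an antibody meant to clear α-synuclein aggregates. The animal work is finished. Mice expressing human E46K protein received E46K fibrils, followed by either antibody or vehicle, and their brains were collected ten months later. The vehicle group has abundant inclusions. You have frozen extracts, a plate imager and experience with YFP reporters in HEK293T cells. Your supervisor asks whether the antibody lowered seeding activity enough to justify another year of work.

Most of you would reach for the E46K reporter, because it matches. But it can stay at background even with vehicle brains, and you might abandon a useful antibody. Choose full-length α-synuclein–YFP with E46K and A53T together. The idea, still unproven, is that dividing cells dilute away slow aggregates, so you need A53T for speed alongside E46K for fit. Check that your inclusion-rich vehicle brains stand clear of control-inoculated brains in that line. Only then compare antibody with vehicle, using total aggregate fluorescence divided by cell count at about day four.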